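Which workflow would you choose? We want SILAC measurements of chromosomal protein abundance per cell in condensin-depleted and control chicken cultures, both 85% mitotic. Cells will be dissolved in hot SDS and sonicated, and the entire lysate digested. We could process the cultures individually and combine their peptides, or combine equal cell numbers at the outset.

Pooling unlike populations can mislead when a later step throws away more of one. Any discard can hide signal, as when cells export fluorescent lipid products and nobody analyses the medium. During chromosome isolation, condensin-depleted material is recovered about half as well, probably because it is fragile. Such experiments need separate isolations and equal DNA mixing before histone H4 normalisation.

That bias needs a step that selects intact chromosomes, however, and you dissolve everything. A fragile chromosome contributes its proteins just as a sturdy one does.

Take your second option. Count both cultures, combine equal cell numbers, and lyse and digest them together, so that they share the handling losses.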